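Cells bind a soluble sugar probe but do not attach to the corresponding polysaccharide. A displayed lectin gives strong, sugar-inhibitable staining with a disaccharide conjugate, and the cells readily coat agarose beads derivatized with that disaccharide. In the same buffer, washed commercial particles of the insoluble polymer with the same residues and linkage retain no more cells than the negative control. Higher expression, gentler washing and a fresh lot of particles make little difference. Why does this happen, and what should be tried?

Most likely the lectin needs nonreducing ends. Every conjugated disaccharide supplies one, exposed and mobile, whereas a long chain has just one, often buried in crystalline material. Attachment needs several within reach, so even good affinity and higher expression may not help. Packing can also hide internal sites. Less likely, the lectin sits too close to the cell membrane to reach a rough, rigid surface.

- Create ends by partial endoglycanase digestion. On chitin this can turn background attachment into strong coating, though it is less certain for other polymers. As a starting guess, try 0.1 to 1 mg/mL Trichoderma chitinase at pH 6 and 25 °C for 15, 60 and 240 minutes. Choose the mildest effective treatment that leaves particles intact. Wash thoroughly, because released sugars compete.
- Compete the probe with soluble oligomers of two to six residues. Similar molar potency suggests end binding or a small site, while rising potency with length suggests internal or extended binding.
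- Stain the particles with a soluble, clustered form of the lectin, using a known polymer binder as a positive control. If your lectin binds, sites may still be too sparse to hold cells, but try a longer stalk if digestion fails.
- For an internal binder, open up the polymer by swelling or reprecipitation, as with colloidal chitin or phosphoric acid-swollen cellulose.

I'd start with digested and untreated particles side by side, allowing 30 to 60 minutes of settled contact and including free sugar and negative cell controls.

If attachment to the native material is the goal, display a binding module that recognises the crystalline polymer. If you only need to capture cells, keep the disaccharide agarose.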